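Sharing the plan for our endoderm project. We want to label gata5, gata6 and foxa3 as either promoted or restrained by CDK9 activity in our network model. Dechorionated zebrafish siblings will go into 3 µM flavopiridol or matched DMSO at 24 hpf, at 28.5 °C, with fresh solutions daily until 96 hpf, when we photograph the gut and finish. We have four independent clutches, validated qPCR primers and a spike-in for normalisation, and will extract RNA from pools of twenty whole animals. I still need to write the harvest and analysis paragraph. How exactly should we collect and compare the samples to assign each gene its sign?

Can I simply harvest at 96 hpf, alongside the photographs? By then the treated fish will have spent three days with impaired transcription. Controls will have grown a gut, liver and pancreas. Treated siblings will probably be delayed, with smaller organs and more cell death. A lower foxa3 signal could just mean less endoderm per animal. Both gata5 and gata6 are also expressed in the heart.

Does the spike-in solve that? It corrects for recovery and avoids reference genes that the drug would also suppress. It cannot correct for different tissue proportions. Siblings and matched DMSO handle background and solvent, so those worry me little.

Could the sign itself depend on harvest time? I think that is a real risk. Blocking elongation should lower short-lived transcripts within hours. Later, compensation or persistence of an immature state could leave the same transcripts above control. I cannot predict which gene would reverse, but I would not trust one endpoint.

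So I would collect a time course at 2, 4, 8, 24, 48 and 72 hours after dosing, plus a baseline at 24 hpf. At each time, take a separate pool of twenty per treatment per clutch, before any solution change. Add equal spike-in per pool at lysis. Calculate the normalised log2 ratio of drug to DMSO within each clutch and time. Fit treatment, time and their interaction, with clutch as a block, and report confidence intervals from the four replicates.

Assign signs from the 2 to 8 hour samples, before anatomy diverges much. A consistent fall means promoted, and a consistent rise means restrained. Treat these as provisional, since flavopiridol also inhibits other CDKs. If the direction reverses, label the gene as time dependent and record each window. If it changes only late, leave it unsigned.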